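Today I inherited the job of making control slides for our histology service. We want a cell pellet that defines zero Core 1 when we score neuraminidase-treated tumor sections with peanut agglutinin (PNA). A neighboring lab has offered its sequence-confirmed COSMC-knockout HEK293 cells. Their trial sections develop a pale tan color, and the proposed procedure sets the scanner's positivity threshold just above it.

That tan could be real Core 1. COSMC2 appears to substitute weakly for COSMC in folding the synthase C1GALT1, so this threshold could make faintly positive tumors score negative. I will request a C1GALT1 knockout of the same line and process both pellets beside wild type, with identical neuraminidase treatment and development. Support for the backup comes only from lectin staining, so I want this direct check. Color beyond that in the synthase knockout probably represents Core 1. Either way, the verified C1GALT1 knockout will be our negative pellet.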